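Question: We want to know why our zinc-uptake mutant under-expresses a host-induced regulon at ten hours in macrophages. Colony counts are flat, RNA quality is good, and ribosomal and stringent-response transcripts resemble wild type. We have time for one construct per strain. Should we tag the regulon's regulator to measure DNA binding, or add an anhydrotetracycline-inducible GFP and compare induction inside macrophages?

Best answer: Tagging presumes that the rest of the cell is working, and your evidence for that is abundance. Equal amounts can sit on top of very unequal rates. When a drug slows both fluid entry and exit in fly cells, they can accumulate a normal load of tracer despite a large uptake defect.

Your normal transcripts likewise don't demonstrate synthesis. In at least one species, an uptake mutant with that profile is generally unable to induce genes. If yours is too, you could blame a binding difference for what is really quiescence.

Build the GFP strains and check them in broth. Then induce separate macrophage wells at one and ten hours (300 ng/mL, two hours), including vehicle controls and viable counts. The early pulse checks delivery. Tag the regulator later, if the mutant still responds like wild type at ten hours.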